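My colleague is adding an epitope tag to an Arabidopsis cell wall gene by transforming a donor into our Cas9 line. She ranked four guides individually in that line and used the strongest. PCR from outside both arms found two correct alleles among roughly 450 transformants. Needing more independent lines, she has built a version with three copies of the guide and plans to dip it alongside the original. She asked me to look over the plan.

Go ahead with the three-copy construct as planned. Extra guide cassettes are a concern when one guide already delivers a few percent precise knock-ins. In that setting they may contribute no further cutting and can sharply reduce correct alleles, even though junction PCR looks healthy. Her best guide delivers under half a percent, measured across the whole allele. She has no efficient baseline to spoil, and poor targeting is where adding cassettes is a reasonable next move.

She should size the screen on the rate she has, since improvement is not guaranteed. Three divided by that rate comes to nearly 700 transformants for a 95% chance of at least one more event, although an estimate based on two plants is rough. Reusing the same U6 promoter appears acceptable. If space permits, her second-best guide is also worth trying alone.

Support for the benefit is slim and varies between labs, so her parallel dip is a useful check. She should see whether indels rise and compare full-length precise counts with Fisher's exact test.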